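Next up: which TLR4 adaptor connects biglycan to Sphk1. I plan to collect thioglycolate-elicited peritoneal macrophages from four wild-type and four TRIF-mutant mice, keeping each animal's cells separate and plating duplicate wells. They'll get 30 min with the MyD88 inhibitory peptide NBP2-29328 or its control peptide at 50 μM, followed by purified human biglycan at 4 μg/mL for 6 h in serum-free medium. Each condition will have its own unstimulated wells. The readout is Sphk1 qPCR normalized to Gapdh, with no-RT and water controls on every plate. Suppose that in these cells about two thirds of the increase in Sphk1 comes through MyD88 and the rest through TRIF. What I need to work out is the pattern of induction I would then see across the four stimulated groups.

Let's set the increase above matched unstimulated wells to 100 in wild-type cells with control peptide. We assign about 67 to MyD88 and 33 to TRIF, then ask whether our reagents will separate them.

First, the peptide has to get in and block MyD88. Thirty minutes is short, but its antennapedia carrier enters cells within minutes, 50 μM is a substantial dose, and serum-free medium limits binding and degradation outside the cells. Provided we leave it in for the six hours, partial inhibition is more plausible than complete failure. A 75% block would leave about 50 in wild-type cells and 17 in mutants. The block would have to fall to about half before inhibiting MyD88 looked no more effective than losing TRIF. A few wells with Pam3CSK4, which signals through MyD88, would measure this.

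Second, that carrier is cationic and in large excess over biglycan, whose glycosaminoglycan chains are anionic. Some binding is likely and could alter the stimulus. However, both peptides carry the same sequence, so this should mainly change the overall response size. It would have to nearly abolish signalling to erase the pattern, and coating the chains need not do that. A biglycan well without peptide would check it. Any direct effect of the peptides on basal Sphk1 or Gapdh is covered by their own unstimulated wells.

So we expect the strongest induction in wild-type cells with control peptide, at 100, followed by TRIF mutants with control peptide, at about 67. Wild-type cells with inhibitor should give about 33 or somewhat more, and mutants with inhibitor should be lowest, near baseline. These are shares of the increase, so a tenfold control induction would correspond to roughly ten-, seven-, four- and onefold, with incomplete inhibition lifting the last two.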